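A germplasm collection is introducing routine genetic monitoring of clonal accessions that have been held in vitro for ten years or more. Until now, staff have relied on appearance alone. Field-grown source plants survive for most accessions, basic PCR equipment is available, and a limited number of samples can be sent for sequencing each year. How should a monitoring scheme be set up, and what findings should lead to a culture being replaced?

I'd compare each accession with its field source using a small SSR panel, add periodic grow-outs, and save sequencing for unresolved cases. SSRs are good at finding mislabelling, the likeliest genetic problem you'll detect, but they miss most somaclonal mutations and all epigenetic change, so appearance still matters.

Start by checking the field plants against their records and banking dried leaf and DNA. Where the source is gone, use a duplicate from another collection or the oldest material available. Choose 10 to 15 informative SSRs per crop, spread across the chromosomes, and score them on polyacrylamide or by outsourced capillary sizing, since ordinary agarose misses small differences. Test three to five plantlets individually per accession, from different vessels and covering each subline, alongside the reference and a water control. Repeat about 10% blind to learn your error rate.

Cover a fifth to a third of the collection annually, beginning with accessions that are often distributed, callus-derived or looking unusual. Retest every three to five years, growing a few plants beside the source and adding flow cytometry in crops prone to ploidy changes. Sequence valuable suspect cultures together with their sources, using low coverage for large gains and losses or about 30x for small variants in diploids. For large changes, compare each plantlet separately with the source. Plantlets can be chimeric or carry different deletions, which pooling or requiring agreement can hide.

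Replace a culture when it has the wrong identity, altered ploidy, a confirmed chromosome or large segment gain or loss, or an off-type trait that persists through two growing cycles. Confirm marker differences on a fresh extraction first. One reproducible SSR change calls for more sampling and a grow-out, since field plants also mutate and can be chimeric. A deletion seen in just one sequenced plantlet may still be common, so test a marker inside it on a few dozen plantlets across sublines, using both leaf and root from those you mean to keep. If only one subline is affected, discard that and multiply a verified one.

Otherwise, reinitiate from shoot tips of a verified, virus-tested source, keeping the old culture until the new one passes. Never discard the sole surviving material of an accession. Slow-growth storage or cryopreservation will reduce how often replacement is needed.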